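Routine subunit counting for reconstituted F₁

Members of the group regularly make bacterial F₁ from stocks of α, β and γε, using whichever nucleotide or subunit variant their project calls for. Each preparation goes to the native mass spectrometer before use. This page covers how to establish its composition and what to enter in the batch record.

1. Treat every ligand and mutant as untested. AMP-PNP, or replacing α's catalytic arginine with glutamine, can permit α₂β₂γε without yielding α₃β₃γε. Seeing assembly begin is therefore no assurance that it finishes.
2. Set up ATP, ADP, ATPγS, AMP-PNP and nucleotide-free reactions, including wild type with ATP. Reports are mixed and the evidence is slim, so this panel checks your own protein. Combine α, β and γε at 3:3:1 with nucleotide and MgCl₂ at 2 mM each, and allow an hour at 4 °C.
3. Tabulate M(γε) + n[M(α) + M(β)] for n from one to three. Include tags and ε-free forms to prevent misassignment.
4. Use soft conditions and ammonium acetate supplemented with nucleotide and magnesium, which hold the complexes together.
5. Record the highest n for each reaction. Call the third pair missing only if the control shows it at unchanged settings, and cross-check by chromatography, since measurement can break weak complexes.
6. Assay activity against enzyme assembled in cells, because correct composition does not guarantee function.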